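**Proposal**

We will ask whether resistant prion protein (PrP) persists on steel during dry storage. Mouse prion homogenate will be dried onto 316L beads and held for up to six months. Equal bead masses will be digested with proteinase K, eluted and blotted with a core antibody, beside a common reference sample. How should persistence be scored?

**Review**

Variation between blots is the usual objection, but the common reference addresses it.

I would look harder at importing a definition of "positive" from another kind of sample. Real cases that don't fit disappear systematically. Long-lived Listeria innocua strains are overlooked when typing demands two DNA fingerprints, because some clones yield only one, possibly through methylation. Demanding the usual 6–8 kDa downshift could likewise make lasting contamination seem absent.

PrP digested on steel can survive as weaker bands at unchanged positions, although its behaviour after long storage needs checking. Please store uninfected beads alongside, and test both sets at each interval with and without 25 µg/mL enzyme for 30 minutes at 37°C. Verify that free infected homogenate shifts and both bead sets show PrP undigested. Define persistence as signal, at either size, that survives on infected beads while uninfected beads clear.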